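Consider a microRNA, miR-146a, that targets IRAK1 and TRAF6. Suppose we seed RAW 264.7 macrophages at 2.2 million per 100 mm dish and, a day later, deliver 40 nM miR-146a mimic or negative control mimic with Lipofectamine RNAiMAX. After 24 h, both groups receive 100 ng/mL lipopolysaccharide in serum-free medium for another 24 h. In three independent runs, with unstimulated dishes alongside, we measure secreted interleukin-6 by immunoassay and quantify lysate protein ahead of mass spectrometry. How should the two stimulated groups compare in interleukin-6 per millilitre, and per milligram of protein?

Let's start with the pathway. Lipopolysaccharide activates TLR4, which signals through MyD88, IRAK1 and TRAF6 to NF-κB and drives interleukin-6 production. We give the mimic 24 hours to lower IRAK1 and TRAF6, so those cells should meet the stimulus with a weakened relay. Control cells will induce their own miR-146a, but it builds up after signalling has begun, leaving the mimic a substantial head start.

Could we see less interleukin-6 simply because the mimic kills cells? To explain a halving, we would need to lose roughly half the producing cells relative to the control. Both groups receive the same lipid, RNA concentration, lipopolysaccharide and serum withdrawal, so those stresses largely cancel. A 40 nM dose with RNAiMAX is ordinary, and sequence-specific killing on that scale is unlikely. We would also see it as a large drop in protein recovered from the washed monolayer. A small difference in growth or survival could shift the size of the effect, but would hardly account for it.

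So we expect the stimulated miR-146a group to show lower interleukin-6 both per millilitre and per milligram of protein. With equal medium volumes and similar lysate yields, the fractional reduction should be about the same on both measures. Suppression should be partial, with both stimulated groups well above the unstimulated dishes, and we can read it as reduced output per cell.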